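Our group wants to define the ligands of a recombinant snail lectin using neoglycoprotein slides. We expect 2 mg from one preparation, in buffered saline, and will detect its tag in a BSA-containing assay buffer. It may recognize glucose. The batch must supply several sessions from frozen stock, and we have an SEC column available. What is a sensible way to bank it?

When a protein's targets are unknown, anything it picks up in storage can pass for biology. Freeze damage can confer binding, probably via aggregates or partly unfolded molecules, so your ligand list could end up too long.

This happens with IgG: frozen unstabilized, it can give false glycan hits that look specific, while SEC appears normal. Either 0.2 M trehalose or 1% BSA limits that. Neither the problem nor the cure is established for your lectin. Since trehalose might compete for a glucose-binding site, try BSA. Measure concentration, profile some fresh lectin straight away, and add one volume of 10% BSA to nine of the stock before freezing single-use portions. Also freeze and thaw an unprotected portion several times. Spots that it gains mark likely artifacts, and your banked lectin should resemble the fresh material at those positions before you rely on it.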